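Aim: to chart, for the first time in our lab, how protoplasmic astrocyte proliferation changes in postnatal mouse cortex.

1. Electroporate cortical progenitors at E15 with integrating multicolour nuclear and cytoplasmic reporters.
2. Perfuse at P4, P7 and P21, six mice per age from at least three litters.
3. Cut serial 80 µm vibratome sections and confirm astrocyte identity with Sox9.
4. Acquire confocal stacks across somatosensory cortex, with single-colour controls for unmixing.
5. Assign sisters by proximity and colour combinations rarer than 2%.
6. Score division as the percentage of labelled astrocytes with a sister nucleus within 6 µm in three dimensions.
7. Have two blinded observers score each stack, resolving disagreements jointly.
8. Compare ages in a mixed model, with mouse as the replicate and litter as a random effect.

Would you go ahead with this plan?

A close pair of sister nuclei tells me that a division happened, but I have to ask whether it tells me when. Counting pairs works as a measure of current proliferation if daughters separate promptly and at a similar rate at every age. Cortical astrocytes give me little reason to assume that. They disperse during early postnatal growth, then settle into stable territories, and some sisters can remain with their cell bodies touching.

At P4, a recently divided pair might move beyond 6 µm quickly and be missed. At P21, a pair born many days earlier might still be counted. The score therefore mixes division rate with the time sisters stay together, and both can change with age. The threshold is also roughly one nuclear diameter, so changes in nuclear size could shift the count. The resulting curve could flatten a real decline or suggest continuing proliferation after it has largely stopped. Blinded observers would agree on the distances without detecting this problem.

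The other concerns seem better covered. Episomal reporters would dilute with division, but these integrate. Unrelated neighbours could share a colour, but rare combinations and close proximity make that unlikely for such tight pairs. Sox9 can also mark progenitors, although cortical position and cytoplasmic morphology should identify protoplasmic astrocytes adequately. Sectioning will split some pairs, but 80 µm is large relative to the threshold, so that loss should be small and similar across ages. Electroporation samples only part of the astrocyte population, which limits the scope without undermining the comparison.

I would go ahead with one change, giving an EdU pulse about two hours before each perfusion and using the EdU-positive fraction of Sox9-positive protoplasmic astrocytes as the proliferation measure. Adjacent sections can be used if the detection chemistry interferes with the reporters. The pair counts would remain as a description of sister arrangement. I am fairly confident that proximity alone risks distorting the time course, though unsure by how much.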